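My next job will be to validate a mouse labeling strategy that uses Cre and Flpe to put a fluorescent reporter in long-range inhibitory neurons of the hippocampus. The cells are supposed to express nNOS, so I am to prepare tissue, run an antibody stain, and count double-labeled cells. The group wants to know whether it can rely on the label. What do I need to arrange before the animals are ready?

First, I must drop-fix the brains in 1% PFA and take them out in less than 24 hours. My habit would be two days in 4%, but that leaves only about a third of these labeled somata staining for nNOS. The short, weak fix gives about three quarters. By following habit, I could condemn the label for what is largely a failure of detection.

Could I just shorten the 4% fix, or perfuse? It isn't established whether either avoids the loss. Concentration may be the culprit, but so may time, so I'll reduce both.

Second, I'll cut at 50 µm and use Cayman's rabbit anti-nNOS, 160870, at 1:1000, which works with this fixation.

Third, my images must include processes. Around a quarter of the somata will probably still be blank, and some of those cells carry their stain in the dendrites. I'll keep three columns: soma positive, dendrites only, and nothing detected. I can't assume that the last group expresses nNOS.

Fourth, I'll step through each confocal stack to see that the signal belongs to the reporter-filled cell and not to something crossing it. Nearby CA1 pyramidal cells are tempting as a negative reference, but they seem to stain after 1% PFA too, so I won't use them.

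Fifth, I need to measure background, because the specificity of the additional staining remains unproven. I'll omit the primary on some sections and ask for nNOS-knockout tissue.

Sixth, I'll have the virus injected into animals missing Cre or Flpe. They should show no reporter, and this tests recombinase-independent leak without depending on the nNOS stain.

If someone offers me old sections from a long 4% fix, I won't let a low count from them settle anything. I'll book dissections for the afternoon and take the brains out of 1% PFA the next morning.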